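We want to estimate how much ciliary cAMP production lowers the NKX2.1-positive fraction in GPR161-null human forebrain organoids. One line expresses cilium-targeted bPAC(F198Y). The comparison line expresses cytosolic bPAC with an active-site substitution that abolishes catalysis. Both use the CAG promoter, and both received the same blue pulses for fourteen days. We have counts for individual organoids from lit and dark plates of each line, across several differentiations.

Each light response combines the effect of illumination itself with the effect of any cAMP produced. A strongly expressed, chronically lit cytosolic cyclase would contribute both, because sustained cytosolic cAMP can dorsalise these organoids. This cytosolic protein cannot make cAMP, so it serves as an ordinary negative control.

Let D be the ventral fraction in darkness minus that in light. Then D(control) = light effect, and D(ciliary) = light effect + cAMP effect. Subtraction gives cAMP effect = D(ciliary) − D(control). Report this with a confidence interval that accounts for differentiation batch.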